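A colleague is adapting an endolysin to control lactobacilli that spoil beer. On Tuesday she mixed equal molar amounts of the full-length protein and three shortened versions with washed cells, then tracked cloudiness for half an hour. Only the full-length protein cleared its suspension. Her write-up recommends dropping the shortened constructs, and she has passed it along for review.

Most people would likewise stop once the reference enzyme finished. However, weakened constructs can idle beyond an hour, then lyse quickly and kill comparably.

She should record for at least three hours, continuing until declines level off, because that loosely established minimum may not suit lactobacilli. After correcting against enzyme-free cells, she should fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], which falls from A1 to A2 with midpoint t0 and width τ. Comparing lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ), will distinguish a late start from slow lysis.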